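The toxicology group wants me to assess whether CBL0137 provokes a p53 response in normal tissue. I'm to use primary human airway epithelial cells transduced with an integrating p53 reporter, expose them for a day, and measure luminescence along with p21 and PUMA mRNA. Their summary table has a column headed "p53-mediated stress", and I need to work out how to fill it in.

Matching increases won't justify that heading. CBL0137 turns on integrated p53 reporters in cancer cells lacking p53, and induces target transcripts largely without it even in primary fibroblasts. I suspect airway cells could too, and with results varying from lab to lab, I need my own comparison. I'll measure both readouts in same-donor cells carrying empty vector or dominant-negative p53, verifying that the latter blocks the etoposide response. Increases abolished by blocking p53 go in that column, and those that persist get listed as having a p53-independent component.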